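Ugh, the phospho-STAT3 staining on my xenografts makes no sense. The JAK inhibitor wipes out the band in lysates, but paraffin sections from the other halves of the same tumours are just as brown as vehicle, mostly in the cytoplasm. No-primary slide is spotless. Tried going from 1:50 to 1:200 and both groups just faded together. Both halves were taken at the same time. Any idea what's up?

My bet is that the brown is mostly off-target binding by the primary, and your blot is right. Assuming this is Tyr705, real signal should be mainly nuclear. Cytoplasmic colour that fades equally in both groups fits background, and the clean no-primary only clears your detection reagents.

The quickest test is a pair of cell pellets from a responsive line, one given IL-6 (around 20 ng/ml for 20 minutes) and the other pretreated with your inhibitor before the IL-6. Fix immediately, embed in paraffin and stain beside the tumours. You can also treat a tumour section with lambda phosphatase after retrieval. Anything that survives, when the positive pellet's signal disappears, isn't phospho-specific.

If the pellets look alike, switch to a monoclonal validated for paraffin, such as rabbit clone D3A7. Retrieval matters too, since weak unmasking can leave you with only background. If you're using citrate, try EDTA at pH 8 to 9 for about 20 minutes, then titrate from 1:100 to 1:400 overnight at 4°C.

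If the pellets behave but vehicle tumours still lack nuclear staining, suspect loss of the phosphate during fixation. Although both halves came out together, freezing or lysis stops phosphatases quickly, whereas formalin takes hours to fix the middle of a tumour. A rim of positive nuclei around a negative centre is the giveaway. You can't recover that signal, so next time put 3 mm slices into formalin within a few minutes and fix for about 24 hours.

Before cutting anything, check that the blot and staining antibodies recognise the same site, because Ser727 phosphorylation can persist through JAK inhibition. Also look at the existing slides at high power, in case there's a nuclear difference under the haze.

Once it works, use a blinded nuclear H-score in viable tumour, excluding stroma and necrosis. If these blocks never give a clean nuclear signal, use the phospho-STAT3 to total STAT3 ratio from your lysates as the evidence of target inhibition.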